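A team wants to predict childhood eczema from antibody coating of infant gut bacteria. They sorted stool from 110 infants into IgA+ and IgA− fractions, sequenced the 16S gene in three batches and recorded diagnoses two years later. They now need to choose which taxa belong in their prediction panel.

**1. How do the candidate predictors arise?**

Each stool yields two libraries, often of different sizes. After rarefaction, each taxon's relative abundances, plus a pseudocount, give index = −(log pos − log neg) / (log pos + log neg).

**2. Why not simply choose the taxa that best separate the diagnoses?**

The index can still reflect the original depth difference within each pair, so the panel might learn a sequencing pattern that fails in new infants. Loss of rare variants from shallow libraries is a plausible but unconfirmed cause.

**3. What should precede selection?**

Save rel_depth = log2(IgA+ reads / IgA− reads) before rarefying, and plot it by outcome and batch. Test it alongside batch by PERMANOVA on Euclidean distances between index profiles. Within the training data, fit index ~ eczema + rel_depth + batch + age + sex, control false discoveries and bootstrap the hits. Favor taxa that survive adjustment, but report unadjusted effects too, since real coating can influence depth. If the outcomes barely overlap in rel_depth, resequence before building the panel.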